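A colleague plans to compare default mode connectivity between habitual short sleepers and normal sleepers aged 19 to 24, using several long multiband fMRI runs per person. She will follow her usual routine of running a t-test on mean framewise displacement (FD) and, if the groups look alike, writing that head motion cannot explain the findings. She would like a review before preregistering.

That sentence would overreach. Among young adults, magnitude covers roughly half the variance in FD features, while spikiness, frequency content and autocorrelation form other reproducible dimensions.

She should measure each run's FD mean, standard deviation, skewness, log maximum, wavelet variance by band and Hurst exponents. After averaging within participants and standardizing, she should compare the sleep groups on about five principal components. Whether those extra dimensions distort connectivity remains open, but her t-test cannot exclude it. I recommend preregistering two connectivity models, one covarying mean FD and one adding the components, and publishing both.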